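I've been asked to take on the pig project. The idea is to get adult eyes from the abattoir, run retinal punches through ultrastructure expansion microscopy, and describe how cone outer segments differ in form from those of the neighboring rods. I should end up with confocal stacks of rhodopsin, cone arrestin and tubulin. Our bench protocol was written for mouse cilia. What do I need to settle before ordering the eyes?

Above all, I need some tissue fully fixed before I peel it: 3 hours in 4% paraformaldehyde (PFA), then 24 hours in 2%, as an eyecup. That preserves adult dog outer segments better, whereas the mouse's 15 minutes in 4% leaves them badly damaged and irregularly swollen after expansion. The benefit isn't established in pig, so I'll check.

I'll fix one eyecup for 15 minutes and peel several adjacent punches. Half go straight into processing (A), and half get the long fixation (B). The rest of the eyecup gets the long fixation too, and is punched and peeled afterwards (C). Then I'll expand and stain them all alike and score outer segment shape on coded images. Cilium widths won't do, as in dogs they stay normal despite the damage.

If A is intact, brief fixation stays. If only B and C are, the harm comes after peeling and I'll fix long. If none is, I'll review my handling. If only C is, dissection is implicated, and every eyecup will finish fixing before I peel.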